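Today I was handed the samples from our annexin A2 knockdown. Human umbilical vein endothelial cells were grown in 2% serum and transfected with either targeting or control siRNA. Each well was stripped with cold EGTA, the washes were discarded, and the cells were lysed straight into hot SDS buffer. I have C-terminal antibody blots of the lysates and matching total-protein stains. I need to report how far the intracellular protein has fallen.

Serum and annexin A2 together make me think about clipping. On the cell surface, plasmin and a chymotrypsin-like activity, probably from serum, can each produce a fragment near 33 kDa, so keeping that pool whole takes both chymostatin and α2-antiplasmin. But that pool went out with the EGTA washes. What I am measuring was inside the cells, beyond the reach of those enzymes, and was denatured immediately. I need no inhibitor cultures. I will normalize the 36 kDa signal to total protein and compare targeting with control siRNA as usual.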